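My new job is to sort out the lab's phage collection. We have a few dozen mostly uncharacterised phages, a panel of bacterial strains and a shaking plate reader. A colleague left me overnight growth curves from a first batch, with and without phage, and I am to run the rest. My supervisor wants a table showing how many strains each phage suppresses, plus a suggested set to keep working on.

These curves arise because cells scatter light. Growth raises the optical density, lysis lowers it, and the area lost relative to an uninfected well measures suppression. But I only count losses inside the interval I integrate. The standard virulence index closes that interval at the control's stationary phase, and some phages haven't visibly lysed anything by then. I could mistake a slow, broad phage for a useless one. So my main decision is to give every pair the same 0–24 hours.

Would regrowth hide the quick killers? Suppose a control climbs steadily for ten hours and then flattens, and a phage just postpones that curve by ten hours. About half the area still disappears, so I would catch it.

I'll set up 200 µL exponential cultures at OD600 0.1, add roughly one phage per ten cells, and read every quarter hour for a day. Any inherited runs that ended sooner need repeating. My score is R, the infected area divided by the same strain's control area. Anything under 0.8 is a hit, as long as my controls scatter less than that. I'll note speed separately, as the earliest reading at which the accumulated areas give a ratio under 0.8.

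For the suggested set, I want complementary coverage, with late lysers kept in. I'll send candidates for sequencing early to weed out temperate ones.

Then I'll rescore at stationary phase and look at each changed call, asking whether it reflects a late collapse or early killing with recovery. That matters because the evidence for late lysis rests on a narrow group of jumbo phages. Nor is 24 hours a proven optimum, so curves still sinking against their controls will prompt a longer pilot.

Finally, I'll plate dilutions of purified phage, since crude lysate can inhibit bacteria for other reasons. If 0.5% top agar shows nothing, I'll try 0.3% for jumbo plaques. My table should also warn that liquid screens can overlook siphoviruses and phages with turbid plaques.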